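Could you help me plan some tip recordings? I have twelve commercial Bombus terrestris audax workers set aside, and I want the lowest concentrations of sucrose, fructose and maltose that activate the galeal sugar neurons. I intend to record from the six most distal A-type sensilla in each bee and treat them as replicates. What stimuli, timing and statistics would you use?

The main change I would make is to use only sensilla 1–3 in every bee. The six positions are not equivalent, because sensilla 4–6 fire more to plain water. In practice, spike sorting does not separate those spikes from the main sugar neuron's, so they enter your counts just where you are looking for a small response.

Subtracting a blank or adding position to the model assumes that this background is constant across stimuli. That is unsafe, since lactose, xylose and mannose above about 10 mM shut it down. What it does in a stimulating sugar such as sucrose is unsettled, but if it falls as concentration rises, subtraction would remove too much and could hide a weak response. Sensilla 1–3 give you less background to begin with. Using them costs half your positions and is workable, although it has not been compared with correcting pooled data.

Here is the procedure.

1. Prepare demineralised water and a series of each sugar that includes 10, 100 and 1,000 mM. Stop at 500 mM where solubility requires, and add lower or intermediate steps if you need finer resolution.
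2. Present water and each series to sensilla 1, 2 and 3, logging the bee and position. You still need water because these quieter sensilla are not necessarily silent.
3. Hold each contact for 2 s, and leave at least 3 min between contacts.
4. Band-pass filter at 300–2500 Hz, and count spikes from 0.1 to 1.1 s after the contact artefact.
5. For each sugar, fit a mixed model with concentration as a factor, water as one of its levels, and bee as a random effect.
6. Compare every concentration with water in post hoc tests.

For each of your three sugars, report the lowest concentration at which sensilla 1–3 fire significantly more than they do to water, at p<0.05.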